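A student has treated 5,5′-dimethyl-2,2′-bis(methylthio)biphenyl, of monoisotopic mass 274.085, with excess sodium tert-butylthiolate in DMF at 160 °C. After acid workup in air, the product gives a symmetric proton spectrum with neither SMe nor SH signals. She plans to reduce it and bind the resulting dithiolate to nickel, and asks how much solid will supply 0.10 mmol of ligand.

A quick answer of 24.4 mg would assume a disulfide, although the solid may supply no dithiolate at all. These conditions can expel sulfur and give mainly a dibenzothiophene.

Consider how the data arise. Proton signals report hydrogens and their neighbours. Bridges of one or two sulfurs carry no hydrogen and preserve the symmetry, so both give the same splitting pattern. Mass, however, registers every atom lost.

Replacing two methyl groups with hydrogens removes C₂H₄, or 28.031, giving 246.054. Forming the disulfide removes another 2.016, giving 244.038. Removing one sulfur subtracts a further 31.972, giving 212.066. She should therefore obtain a soft-ionization accurate mass and compare it with these neutral values, allowing for the ion formed.

Geometry supplies an earlier clue. A single bridging sulfur flattens the biaryl, so the bay protons flanking the central bond move markedly downfield.

The scope of this closure is unknown, so her measurement must decide. If it corresponds to 244.038, she can weigh out 24.4 mg. If it corresponds to 212.066, reduction cannot restore the missing sulfur, and she should try a cooler or shorter demethylation.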